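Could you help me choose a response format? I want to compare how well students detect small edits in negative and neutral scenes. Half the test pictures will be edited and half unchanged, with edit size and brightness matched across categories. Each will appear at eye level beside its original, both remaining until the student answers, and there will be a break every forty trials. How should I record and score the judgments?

Unequal edits would be the usual objection, but you have matched them. Your design does resemble one in which a score rewards something besides the intended skill, flattering whichever category has more of it. In memory tests, people can correctly reject an edited scene because the original never comes to mind, so forgettable categories look well discriminated.

That requires an original that has to be retrieved, and yours is on the screen throughout. Nobody can reject a picture through having forgotten its partner.

Use the ordinary two answers, same and different. For each student and category, count "different" to an edited pair as a hit and "different" to an unchanged pair as a false alarm. Calculate sensitivity from those rates with a same–different model, and compare the categories within students.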